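Automatic CRISPR annotation can cut a repeat short and assign its remaining bases to every spacer. The spacers then share a terminal block, which can be about eight bases long. Neighboring arrays can all carry the same error, so their agreement does not validate the boundaries.

This matters when you search for spacer targets (protospacers) to infer a protospacer adjacent motif (PAM). The extra bases need not match the target, so strict full-length matching can reject real targets. If the block lies on the PAM side, the PAM falls inside the supposed protospacer and the extracted flank misses it. However, a local aligner may clip those bases and preserve both hit and motif.

Check automatically annotated spacers before searching. Pool distinct spacers from one repeat family, put them in the same orientation, and stack them by each end. Compare their repeat with a characterized relative, if available, trying both strands because annotated directions can be reversed. If nearly all spacers share a terminal block, especially one completing the relative's repeat, correct the boundaries. If both ends vary, keep them. With only one or two spacers, rely on the repeat comparison. This check detects misassignment without identifying its cause.

To correct the boundaries, move the block from each spacer to the adjoining repeat. One outermost repeat receives no block, so extend it equally into the flanking DNA. Then search with the corrected spacers and extract target flanks from the new boundaries. This correction is recommended because it restores the full repeat, although its benefit has not been established by comparison with uncorrected searches.

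The error is established for CRISPRCasdb annotations of one cluster of short type I-B arrays in Leptospira interrogans serovar Lai. Its frequency elsewhere is unknown, so check long arrays and other finders' output too. Two untested explanations are that degenerate end repeats shorten the consensus in short arrays, and that the finder applies one shortened repeat across neighboring arrays. The correction is the same either way.

Shortness alone is no reason to trim. The same database places the boundaries correctly in serovar Copenhageni's short type I-B array, despite its degenerate last repeat. A single shared end base can be real spacer sequence. Keep the database boundaries when distinct spacers have varied ends and the repeat is complete. When they share a terminal block, return it to the repeat before searching.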